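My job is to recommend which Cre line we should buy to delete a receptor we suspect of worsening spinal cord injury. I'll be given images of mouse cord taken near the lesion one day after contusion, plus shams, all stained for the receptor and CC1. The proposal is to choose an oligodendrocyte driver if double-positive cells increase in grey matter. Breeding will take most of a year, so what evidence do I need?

The whole purchase rests on who those double-positive cells are. Grey matter neurons near a day-old contusion acquire CC1 signal, while sham neurons don't. A receptor confined to neurons could thus produce exactly the increase we're looking for, and we would delete it from the wrong cells.

I'll request spare sections stained for the receptor, CC1 and SOX10, using a non-mouse SOX10 antibody. I expect a SOX10 requirement to screen out neurons, though that is inference so far. I'll also ask for CC1 with non-mouse NeuN on injured and sham tissue, and watch for big cells with pale nuclei whose NeuN has faded.

An adjacent section should lack only CC1, with secondaries and exposure matched. Residual signal would limit me to a lineage claim, because precursors express SOX10 too. We would then check autofluorescence, attempt mouse IgG blocking and restain.

I'll recommend the oligodendrocyte driver if the receptor appears in confirmed cells, or in white matter CC1-positive cells with a clean injured no-primary control. Otherwise I'll report the source as unresolved, possibly neuronal, and hold the order.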